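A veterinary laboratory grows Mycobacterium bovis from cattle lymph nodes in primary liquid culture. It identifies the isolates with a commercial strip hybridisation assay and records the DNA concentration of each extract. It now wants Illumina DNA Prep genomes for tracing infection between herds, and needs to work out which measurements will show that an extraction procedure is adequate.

The usual reasoning runs that alkali denatures DNA, tagmentation needs duplexes, and therefore diagnostic alkaline lysis must give way to CTAB. Its flaw is assuming that nothing usable reaches the transposase.

Reads arise from whatever intact, double-stranded DNA is present after purification. Only enough must survive or re-form, and with M. tuberculosis, purified GenoLyse extracts can perform like CTAB extracts. Hence the candidate procedure is GenoLyse on heat-inactivated cells, then ethanol precipitation, then an equal volume of AMPure XP beads.

Next, concentration measures quantity without showing whether enzymes can use the DNA. Xpert buffer extracts can be plentiful yet fail. Amplifying a mycobacterial target of about 600 bp tests usability more directly, although PCR also accepts single strands, so libraries must still be checked.

Finally, only mapped bases supply coverage:

Maximum mean depth = reads × read length × mapped fraction ÷ genome length.

Transfer to M. bovis is an assumption. Split several cultures, including scanty ones, between this procedure and CTAB, and compare library concentration, fragment size, mapping and depth.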